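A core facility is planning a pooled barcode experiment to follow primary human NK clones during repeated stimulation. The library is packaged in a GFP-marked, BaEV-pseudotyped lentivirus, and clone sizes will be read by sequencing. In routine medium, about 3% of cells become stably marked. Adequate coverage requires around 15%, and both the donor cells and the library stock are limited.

**Question 1. What should the facility change first, and why?**

It should raise the viscosity during transduction from the usual 0.8 centipoise (cP) to about 3 cP with methylcellulose. This can multiply marking roughly five to eight times, whereas adding library consumes stock for a much less than proportional return. Enhancers such as RetroNectin achieve less and offer nothing extra in combination. The effect seems to depend on receptor availability, so it suits BaEV but barely helps VSV-G on NK cells.

**Question 2. How is the transduction set up?**

Titre the library on NK cells, since HEK293T cells understate BaEV activity. Prepare 3% methylcellulose of roughly 56 kDa in basal medium. Time dilutions spanning 0.1–0.8% through a capillary viscometer at 37°C, and calculate cP as 0.69 × sample time / water time. Plot log viscosity against concentration and read off the concentration for 3 cP. Going thicker reduces the gain.

The stock needed is final volume × target concentration / 3%, where final volume includes cells and vector. For example, a calibration pointing to 0.45% would call for 30 µL per 200 µL well. In a 96-well plate, combine the stock with 100,000 week-expanded cells, library, medium and IL-2 at 100 U/mL. Incubate for 24 hours, wash with warm medium and continue culture.

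**Question 3. What must be checked before committing the library?**

Support comes from few donors at small scale, so test plain medium and several viscosities near 3 cP with matched cells in the intended vessel. Titrate vector downward, both to expose gains hidden by saturation and to limit cells with multiple barcodes. Measure viability, GFP percentage and viable marked cell numbers around day nine, because carried-over protein inflates early readings. Growth and target killing should be preserved, but confirm both. If marking has not improved, check the final viscosity and receptor expression.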